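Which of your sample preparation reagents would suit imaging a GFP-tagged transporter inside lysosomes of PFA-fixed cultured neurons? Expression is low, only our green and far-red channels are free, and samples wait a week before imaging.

I don't have a product line of my own, but I would use an anti-GFP antibody with a highly cross-adsorbed Alexa Fluor 647 secondary, from any major supplier. This amplifies weak expression, detects GFP that no longer fluoresces, and avoids much of the green autofluorescence of neuronal lysosomes.

Fix for 15 minutes in 4% PFA with 4% sucrose, quench with 100 mM glycine, and block in 5% goat serum with 0.1% saponin in neutral PBS. Permeabilizing at neutral pH may also recover lysosomal GFP fluorescence, which fixation and storage in buffer alone do not always restore. Keep saponin in both antibody steps, using chicken anti-GFP at about 1:1,000 overnight at 4 °C and the secondary at 1:500 for an hour.

If you also need a lysosomal marker, put LAMP1 in far-red and boost GFP with an Alexa Fluor 488 secondary instead. A green marker would mix with residual GFP and create false colocalization. A dye-conjugated GFP nanobody is better for super-resolution but amplifies less, and LysoTracker is unreliable after permeabilization.

Stain straight away, postfix for five minutes, and mount in a curing antifade such as ProLong Diamond or Glass. Cure as directed, then store dark at 4 °C, where a week is no problem. Avoid original Vectashield, which can dim Alexa Fluor 647. Include untransfected neurons stained identically, because autofluorescent puncta can look just like your transporter.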